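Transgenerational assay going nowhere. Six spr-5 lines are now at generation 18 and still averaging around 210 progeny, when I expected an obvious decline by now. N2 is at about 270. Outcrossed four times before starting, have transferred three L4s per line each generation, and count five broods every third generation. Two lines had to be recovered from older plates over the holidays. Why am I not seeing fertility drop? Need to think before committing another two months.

My best bet is that the decline has started and I'm slowing it. At 210 versus 270 I'm already 22% down, and severe spr-5 defects can take 20 to 30 generations. If my earliest counts were also 210, though, the lines really are flat.

The causes to check, likeliest first, are these:

- I may be selecting for fertility by picking the first healthy L4s. I should pick at random on a fixed schedule and count sterile animals as zeros.
- Five broods per line could hide a modest trend. I need 10 to 15, plus percent sterile.
- The two recovered lines lost generations and may have been reset by starvation. I'll analyze them separately, though they can't explain the other four.
- The temperature or genotype could be off. I'll log the incubator for a steady 20 °C and confirm that every line is homozygous after outcrossing.

Before committing two months, I'll plot each line separately, genotype, and compare the four uninterrupted lines with N2 and early-generation mutants, thawed or freshly segregated. Meanwhile, I'll freeze everything and keep passaging.

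If late generations are worse than early ones, I'll continue to generation 30, about six weeks away. If they match, I'll restart from fresh homozygotes, or use spr-5; met-2 if I just need a fast sterility phenotype.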